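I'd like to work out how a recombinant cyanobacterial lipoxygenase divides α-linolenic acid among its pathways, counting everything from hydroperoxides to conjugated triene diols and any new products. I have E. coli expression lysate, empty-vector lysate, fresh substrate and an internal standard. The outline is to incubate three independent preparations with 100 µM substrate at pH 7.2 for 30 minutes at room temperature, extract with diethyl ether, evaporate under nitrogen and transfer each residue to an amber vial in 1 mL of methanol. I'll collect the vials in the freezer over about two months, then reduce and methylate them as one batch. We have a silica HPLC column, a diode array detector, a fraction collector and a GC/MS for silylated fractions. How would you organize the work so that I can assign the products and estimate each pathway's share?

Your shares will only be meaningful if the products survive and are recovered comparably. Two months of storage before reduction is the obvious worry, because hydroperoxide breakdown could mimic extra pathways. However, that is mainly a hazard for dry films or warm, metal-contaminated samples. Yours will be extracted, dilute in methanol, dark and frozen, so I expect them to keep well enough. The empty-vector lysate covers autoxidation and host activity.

Hydroperoxides may not be the most reactive things in the vial, though. What precursors do your other products imply, and could those react with the solvent? Triene diols can come from an allylic epoxide, and an epoxide that water opens can also be opened by methanol. I cannot tell whether any would outlast the incubation, but whatever did would have two months to become methoxy-hydroxy compounds. You could then report a new pathway while undercounting a real one.

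Store the extracts in dry acetonitrile under argon at −80°C instead. That ought to be safer, but check it by splitting the first extract into fresh, acetonitrile-stored and methanol-stored portions. A pair of peaks that grows only in methanol would point to trapped epoxide.

After reduction and methylation, run silica HPLC at 205, 235 and 270 nm and identify the silylated fractions by GC/MS. Convert areas to moles using your standard and each chromophore's response, then sum by pathway, counting any methoxy artifacts with the hydrolysis diols.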